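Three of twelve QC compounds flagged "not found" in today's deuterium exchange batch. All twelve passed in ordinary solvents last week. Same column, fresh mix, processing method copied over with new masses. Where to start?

Start with the new masses for those three, since a miscounted deuterium is the likeliest cause. The quickest test is to open the raw data and extract the ordinary ion mass plus successive steps of 1.0063, going two or three beyond your prediction, at about 10 ppm and across the whole run. What you see should point to one of these causes.

- A strong peak at a different mass usually means a calculation error. With n exchangeable hydrogens, [M+D]+ moves by n+1 steps from the ordinary ion, [M-D]- by n-1, and sodium adducts and permanent cations by n. Check that the software isn't still adding H+ to your deuterated formula. If the arithmetic holds, activated carbon sites may be exchanging too, so target the observed mass and note why.
- A peak at the predicted mass means the processing rejected it. Retention can move in deuterated solvents, usually only slightly, though compounds with a pKa near the mobile phase pH may move more, so recentre the window. If the three are long-chain surfactants that normally elute in a final methanol hold, look near the gradient's end, since in D2O/MeOD they can come many minutes early. That may vary with the column, so confirm by fragments. Also look for old qualifier ions, isotope patterns or library spectra left in the copied method.
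- A cluster of peaks one unit apart suggests incomplete exchange, which hits compounds with many exchangeable hydrogens hardest. Flush longer with fresh D2O, and check for ordinary water or methanol in the eluents, additives and diluent. For slowly exchanging compounds, let the mix stand in deuterated solvent before reinjecting.
- Nothing at any mass points to the fresh mix or to ionization. Check the preparation record, whether the three share a stock, and whether they now appear as other adducts.

If they're still missing, run today's mix in ordinary solvents. Absence there means remaking it, while a pass means injecting the three individually under exchange conditions in full scan.

If you acquired full scan data, mass and window errors only need reprocessing. With targeted acquisition, a wrong precursor or missed time window means reinjecting, so check before flushing out the D2O.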